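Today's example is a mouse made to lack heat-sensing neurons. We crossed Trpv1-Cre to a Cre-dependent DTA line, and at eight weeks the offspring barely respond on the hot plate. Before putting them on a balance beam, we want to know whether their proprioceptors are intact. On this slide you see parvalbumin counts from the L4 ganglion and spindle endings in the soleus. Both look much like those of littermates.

This slide cannot settle the question. Some proprioceptors express Trpv1 in the embryo, so Cre marks them permanently. They supply back muscles and contact median motor column neurons. The soleus misses them, and back-type cells are only about a tenth of L4 proprioceptors, so losing half lowers your count by just 5%.

Count parvalbumin neurons at T6-T9 too. Then count innervated spindles in erector spinae and VGLUT1 boutons on median column motor neurons, always against littermates. Lineage tracing tells us these cells are at risk, but only your counts will show whether they died.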